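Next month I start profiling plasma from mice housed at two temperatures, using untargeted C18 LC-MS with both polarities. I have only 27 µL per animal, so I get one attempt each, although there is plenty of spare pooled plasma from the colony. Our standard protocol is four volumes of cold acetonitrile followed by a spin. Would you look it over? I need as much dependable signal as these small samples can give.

I would add one step ahead of the solvent: take the plasma to 1% (v/v) formic acid. Direct precipitation can cost intensity and precision, perhaps because hydrophobic compounds go down with the proteins carrying them.

Pipette 3 µL of 10% aqueous formic acid into each 27 µL sample. Vortex for 30 seconds and rest it on ice for the same short interval every time. Follow with 120 µL of cold acetonitrile, vortex again, chill for 30 minutes, and spin at 16,000 × g for 15 minutes at 4 °C. Keep the supernatant. Blanks and pooled controls get the same acid.

Do not trim the dose or postpone it. The benefit appears at about 1%, and acid in the final vial will not restore lost signal.

Since this has not been widely tested, rehearse on your spare pool with at least five extractions per procedure. Switch if peaks grow, more features have coefficients of variation under 30% and 5%, and the compounds you care about survive. Both polarities should gain signal, while replicates should tighten mostly in positive mode.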